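Screening bacterial extracts with labelled pppGpp is meant to find proteins that bind this signalling molecule. Selective binders can narrowly miss the required score, probably because GTP-binding proteins add background. Screening the whole library both with and without competing GTP gives them a chance that retesting hits cannot.

Mapping phosphorylation with an antibody against a kinase's preferred motif presents a related difficulty. The antibody tolerates imperfect motifs, so a list confined to exact matches omits real sites, which testing combined mutants can expose. In each method, a rigid definition hides one class of positives.

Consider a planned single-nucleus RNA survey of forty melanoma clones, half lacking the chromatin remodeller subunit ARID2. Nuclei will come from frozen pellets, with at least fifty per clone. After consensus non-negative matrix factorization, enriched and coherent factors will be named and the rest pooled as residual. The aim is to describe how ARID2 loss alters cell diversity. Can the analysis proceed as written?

The residual category is assigned by appearance and never revisited, so any real signal of unexpected form stays there. Enrichment corresponds to the screening score, and coherence to the exact motif. If mutant cells each switch on different genes, their factor could fail both, making the clones seem less diverse than they are.

Such a factor can be an axis of transcriptional variability, with high-usage cells that barely resemble each other. Evidence is limited to ARID1A in pancreatic lines, so the melanoma plan needs a check added. No competitor or mutant sorts these rejects; the comparison is statistical. Permute each gene independently across nuclei and refit at the same rank thirty times. A variability factor should show lower similarity between its top nuclei, and track clone dispersion more strongly, than null factors. Seek corroboration from chromatin accessibility entropy, and permit different genes in replicates. Call the factor variability if the tests agree, technical if it tracks quality, and otherwise unresolved.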